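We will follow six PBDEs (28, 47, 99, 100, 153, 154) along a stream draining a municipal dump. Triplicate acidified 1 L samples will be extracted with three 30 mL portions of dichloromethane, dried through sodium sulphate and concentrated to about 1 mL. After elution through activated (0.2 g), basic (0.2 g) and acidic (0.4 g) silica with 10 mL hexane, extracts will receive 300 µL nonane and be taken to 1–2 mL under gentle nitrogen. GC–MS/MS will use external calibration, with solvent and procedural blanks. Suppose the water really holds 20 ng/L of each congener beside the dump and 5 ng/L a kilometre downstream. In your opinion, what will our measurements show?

Picture one of these molecules waiting in the sample bottle. It is very hydrophobic, so it drifts onto particles and glass, especially if it is BDE-153 or 154. Acid does it no harm. When dichloromethane arrives, it moves readily into the solvent, and three extractions should collect most of what is there. Molecules left on the bottle could lower recovery by perhaps tens of percent, but erasing a fourfold contrast would take far greater losses at the dump than downstream. Extracting unfiltered water and rinsing the bottle with the solvent largely prevents this.

On the column, the molecule survives brief contact with acid and base, and 10 mL of hexane is many bed volumes for 0.8 g of silica. Could it then escape under nitrogen? Even BDE-28 is far less volatile than hexane, and with nonane present and at least 1 mL remaining, it never finds itself on dry glass. That loss should be slight.

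It therefore reaches the injector intact, but its concentration depends on where evaporation stopped. With external calibration, treating 2 mL as 1 mL would halve the result, so measure each final volume or make it up to a mark.

I expect you to detect all six congeners at both sites, roughly four times higher beside the dump. Full recovery would give extracts of 10–20 and 2.5–5 ng/mL, comfortably within GC–MS/MS range. Allowing for ordinary uncorrected losses, my rough estimate is 14–20 ng/L beside the dump and 3.5–5 ng/L downstream.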